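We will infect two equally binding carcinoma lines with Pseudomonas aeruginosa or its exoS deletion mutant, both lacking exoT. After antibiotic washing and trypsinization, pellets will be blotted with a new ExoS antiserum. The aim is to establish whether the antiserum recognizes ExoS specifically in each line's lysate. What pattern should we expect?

Cross-reaction with the related ExoT is the obvious worry, but neither strain makes it.

The design does resemble those in which a pooled signal is credited to one source. Whole-transcript counts, for example, can overrate a peptide when most reads lie outside its coding region. Similarly, a trypsin-resistant band includes ExoS from internalized bacteria, and probably exaggerates injection in lines that take up more.

That error requires a claim about how the protein arrived, and you ask only what it is. Uptake may well differ here, but ExoS from either route is still ExoS, and the mutant supplies none. Proceed as written. A specific antiserum should give a band near 49 kDa with the parent strain and none with the mutant in each line, whatever the relative intensities.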